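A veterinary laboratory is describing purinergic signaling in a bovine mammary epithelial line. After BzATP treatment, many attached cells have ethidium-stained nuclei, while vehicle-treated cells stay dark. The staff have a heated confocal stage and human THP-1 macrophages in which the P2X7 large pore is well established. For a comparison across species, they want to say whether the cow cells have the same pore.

A stained nucleus means that two conditions were met: the dye could cross the membrane, and enough accumulated before the picture was taken. Imagine one cell with a canonical pore, open to cations up to about 900 Da, and another with a slow, restricted route. Ethidium is small, so both can meet the first condition. Given time, both meet the second. Whole cultures of these two kinds could thus yield identical percentages.

To tell them apart, make each condition harder to meet. A larger dye, TO-PRO-3, challenges the first, and timing the onset challenges the second.

Plate cow cells and macrophages with separate wells for each dye. Assign vehicle, agonist, and agonist with a selective P2X7 antagonist. Antagonist potency varies among species, so check that yours reduces the bovine calcium response, and that this response needs external calcium.

Hold the cultures at 37°C and steady pH, and collect frames every few seconds for 20 minutes or more. Excite ethidium at 543 nm and read near 605 nm. Excite TO-PRO-3 at 633 nm and read near 661 nm. Call a cell positive when it exceeds that dye's vehicle mean by three standard deviations, and tabulate both the positive fraction and the first crossing time. Leave out shedding cells, which can stain without any pore. Score blebbing as you go, then caspase-3 and survival about 20 hours later.

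The cow cells have evidence of a canonical pore if both dyes enter and the antagonist inhibits them. If the macrophages exclude TO-PRO-3, repair the assay. If only the cow cells exclude it, describe them as ethidium-permeable with no detectable large pore under these conditions, and stimulate harder or longer to look for slow entry.

Follow a mismatch with differentiated cultures, splice-junction PCR, and an antibody binding outside the C-terminus, since truncated receptors are a possible but unproven cause. How widely such mismatches occur is unknown. They reveal neither ethidium's route nor a precise size limit, because the dyes also differ in charge.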